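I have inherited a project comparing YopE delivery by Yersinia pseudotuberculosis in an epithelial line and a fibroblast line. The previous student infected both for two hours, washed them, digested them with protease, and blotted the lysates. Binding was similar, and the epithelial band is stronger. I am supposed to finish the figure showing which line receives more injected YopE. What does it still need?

Protease spares whatever lies inside a host cell, including YopE held in or secreted by engulfed bacteria. Lines that bind equally can differ severalfold in uptake, so I need to know where the bacteria are. Cell-associated colony counts would pool both locations.

I'll infect chamber slides with the blot's medium, dose, and duration, adding a time point before rounding. I'll label external bacteria with a surface antibody, then fix, permeabilize, and label all bacteria in another color. Those with only the second color are internal. I'll count both populations in roughly 150 cells per condition across independent experiments.

Then I need three epithelial-to-fibroblast ratios: YopE signal, internal bacteria per cell, and external bacteria per cell. If the first follows the second, my legend will report more cell-associated YopE accompanying more internalization. Dividing by external counts would leave the internal contribution in place. If uptake is similar or negligible, different injection remains reasonable.

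YopE itself inhibits uptake, so each strain needs its own counts. Even a close match will be correlative and won't exclude an additional injection difference.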